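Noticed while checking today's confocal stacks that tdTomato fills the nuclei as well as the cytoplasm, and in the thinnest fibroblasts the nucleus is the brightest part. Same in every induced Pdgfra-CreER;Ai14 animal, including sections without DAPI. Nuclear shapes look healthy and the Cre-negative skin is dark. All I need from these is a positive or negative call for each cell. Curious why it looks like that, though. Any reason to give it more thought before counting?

No, that's normal for Ai14, so go ahead and count. Its tdTomato has no targeting sequence and, at about 54 kDa, can diffuse through nuclear pores. In a thin fibroblast, the cytoplasm is a sheet much thinner than your optical section, whereas the nucleus fills far more of that depth and so looks brighter. Your sections without DAPI rule out bleed-through from that channel, and the dark Cre-negative skin rules out autofluorescence.

It actually makes scoring easier, because a nucleus is much simpler to assign to one cell than a tangle of processes:

1. Outline nuclei in the DAPI channel and measure mean tomato intensity inside each, so negative cells have the same chance of being counted.

2. Set one threshold using Cre-negative skin imaged at the same settings, and check it against unlabelled cells in the induced sections, such as epidermal keratinocytes.

3. For borderline cells, step through the individual slices. A true positive has signal throughout the nucleus, while a neighbour's process gives only a rim or streak, which can look deceptively positive in a maximum projection.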